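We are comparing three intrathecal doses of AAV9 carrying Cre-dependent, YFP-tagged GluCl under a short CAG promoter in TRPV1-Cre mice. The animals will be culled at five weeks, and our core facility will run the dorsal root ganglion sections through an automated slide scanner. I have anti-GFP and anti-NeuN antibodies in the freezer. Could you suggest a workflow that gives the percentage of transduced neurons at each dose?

Label the tag's mRNA by amplified in situ hybridisation, such as RNAscope, and scan that. A tagged channel can be too scarce to score even with antibodies, so the scanner would probably undercount.

Keep exposure fixed and outline neurons using NeuN. Count those exceeding the mean plus two standard deviations of intensity in matching negative-control-probe sections, scoring at least 300 neurons per mouse. Inject Cre-negative mice at each dose to measure leak.

Evidence against antibodies is only qualitative, so yours may serve if a pilot shows distinct positives that agree with hybridisation on neighbouring sections.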